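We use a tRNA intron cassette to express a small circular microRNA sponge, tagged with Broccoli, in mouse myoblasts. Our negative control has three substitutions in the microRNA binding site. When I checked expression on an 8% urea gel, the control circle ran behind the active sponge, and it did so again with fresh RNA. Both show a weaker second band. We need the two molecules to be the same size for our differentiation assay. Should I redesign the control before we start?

Hold off on redesigning, because your circles may already be the same size. The substitutions lie inside the circle, where they can alter folding that survives urea. That can produce a repeatable lag with an unchanged junction, and a second band need not mean a second splice site. I would consider shape or base modification first, though the evidence is limited and neither mechanism is established.

1. Write out each expected circle, assuming the normal cuts.
2. Reverse transcribe both RNAs and amplify with divergent primers. A ladder with steps of one circle length supports circularity.
3. Sequence the junctions and align them to their respective precursors. This is the deciding step. Include each excised band, since the weaker species could vanish in a pooled read.

If you find extra exon bases or absent intron bases, the boundaries have changed and a redesign is reasonable. If the junctions are identical, you have no evidence of mis-splicing and no reason to reject the control on size. In the meantime, tell your colleagues only that it runs more slowly and you do not yet know why.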